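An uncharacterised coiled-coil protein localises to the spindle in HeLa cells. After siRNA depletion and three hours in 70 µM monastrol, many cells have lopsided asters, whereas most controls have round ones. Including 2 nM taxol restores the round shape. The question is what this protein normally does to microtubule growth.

Most people would reason that taxol damps growth, so the missing protein was a brake. Work forward instead. Losing a brake disturbs dynamics, but so does losing an assembly promoter. Either loss can yield taxol-rescued asymmetry, so the images establish only involvement.

Direction therefore requires assays where the predictions differ. Measure spindle regrowth after chilling, and test purified protein on tubulin. Slower regrowth after depletion, together with enhanced polymerisation and cold stability in vitro, indicates a promoter.

Evidence for this ambiguity is thin and varies between laboratories, so check your own cells by tracking mitotic EB3 comets.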